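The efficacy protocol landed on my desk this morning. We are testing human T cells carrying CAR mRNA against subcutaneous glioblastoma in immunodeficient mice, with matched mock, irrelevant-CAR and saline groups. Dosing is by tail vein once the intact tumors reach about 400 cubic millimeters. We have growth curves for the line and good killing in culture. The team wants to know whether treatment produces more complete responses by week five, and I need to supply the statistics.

My first question is whether the controls could cure so many mice that the CAR has nothing left to show. That is a danger when unexpanded human T cells are put directly onto the scrap of tumor left by near-total surgery. In that setting I would move the primary readout to tumor burden over days 2–8.

Our cells have to travel through the circulation to a bulky, intact mass. There is no tiny remnant surrounded by injected cells, so I have no reason to borrow that high background cure rate. I'll keep complete response at week five.

I'll plan on 5% response with mock cells and treat 45% as worth detecting. At 80% power and two-sided 5% significance, the calculation is 7.85 × (0.45 × 0.55 + 0.05 × 0.95)/0.40², or about 15 per group. I'll request 20 to cover exact testing and losses.

I'll randomize by starting volume, have responses scored blind, and compare CAR with mock using Fisher's exact test. The irrelevant CAR will check specificity, and we'll monitor for graft-versus-host disease as usual.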